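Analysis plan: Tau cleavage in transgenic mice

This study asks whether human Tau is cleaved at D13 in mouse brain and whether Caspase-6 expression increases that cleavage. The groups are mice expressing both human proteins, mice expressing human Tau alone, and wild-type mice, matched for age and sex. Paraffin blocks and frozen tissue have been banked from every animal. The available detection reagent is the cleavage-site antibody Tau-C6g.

The customary analysis would count stained neurons in sections, but Tau-C6g also stains paraffin sections of wild-type brain, where its epitope does not exist. An unknown target could thus supply the whole signal, however reproducible the pattern. Any histology will be described as immunoreactivity, and the primary outcome will come from a denaturing western blot.

Samples. Frozen tissue from all groups will be homogenized in RIPA buffer containing protease and phosphatase inhibitors.

Standard. About 200 ng of recombinant human Tau will be treated with 330 ng of active Caspase-6 at 37°C for one hour and for four hours. Untreated Tau will be retained.

Sensitivity control. Lysate containing human Tau will be held at 95°C for five minutes and centrifuged, removing endogenous caspases while Tau stays dissolved. The supernatant will be acetone-precipitated and resuspended in caspase buffer, and 100 µg will be digested like the standard. A portion will remain undigested.

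Detection. Controls will run alongside about 20 µg of each lysate. Membranes will receive Tau-C6g overnight at 4°C, at a dilution that reveals digested but not intact recombinant Tau. A light-chain-specific secondary will avoid mouse immunoglobulin heavy chains, which migrate near Tau. Parallel membranes will be probed for total Tau and with Tau12, whose epitope spans the cut. Falling Tau12 signal with persistent total Tau will support N-terminal cleavage in the digests.

Positive findings. A sample will be positive if it shows a Tau-sized band missing from both wild-type brain and undigested recombinant Tau. Attribution to Caspase-6 will additionally require more signal than in Tau-only mice.

Negative findings. Samples without a band will be classed as inconclusive, particularly if the sensitivity control is blank. Tau-C6g can miss cleaved brain-derived Tau even when the standard is clear. Evidence for this assay is sparse and qualitative, and its ability to detect cleavage in vivo is unproven.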